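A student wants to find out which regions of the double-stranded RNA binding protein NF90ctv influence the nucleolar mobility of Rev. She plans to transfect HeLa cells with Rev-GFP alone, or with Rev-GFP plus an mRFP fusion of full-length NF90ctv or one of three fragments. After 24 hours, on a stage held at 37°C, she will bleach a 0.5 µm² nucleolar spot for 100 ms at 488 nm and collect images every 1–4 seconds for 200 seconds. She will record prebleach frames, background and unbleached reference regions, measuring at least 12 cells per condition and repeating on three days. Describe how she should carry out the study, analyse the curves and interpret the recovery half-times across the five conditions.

Recovery of a bleached nucleolar spot reflects both diffusion and release of Rev-GFP from binding sites, so a partner that changes retention should change the curve. One concern is that mRFP itself, or expression of a second protein, causes the change. To mislead, it would have to shift recovery about as much as NF90ctv does. That is unlikely, because mRFP is monomeric and has no expected affinity for Rev or nucleoli. All four fusions also share the tag, so it would not readily explain differences among them. An mRFP-only sample is an inexpensive addition, but the comparison does not depend on it.

Sampling could also miss rapid recovery. This would matter for half-times near a second, whereas Rev is strongly retained in nucleoli and should recover much more slowly. Using one-second intervals initially and longer intervals later should be adequate.

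The study can therefore proceed as planned. She should choose cells with moderate, comparable Rev-GFP levels, confirm red fluorescence in cotransfected cells, record each fusion's localisation, and bleach one spot per cell with fixed settings. After background subtraction, she should divide the spot intensity by the reference intensity and normalise to the prebleach mean. Each curve should be fitted with one exponential, or two if the residuals require it. The half-time is the time taken to get halfway from the postbleach value to the plateau, and the mobile fraction is (plateau − postbleach)/(prebleach − postbleach). Conditions should be compared with day as a blocking factor.

A longer half-time than with Rev-GFP alone indicates slower exchange, a shorter one indicates faster exchange, and a lower plateau indicates more Rev immobile over 200 seconds. A fragment that reproduces the full-length effect contains a region sufficient to influence mobility, although this does not prove direct binding. An inactive fragment is informative only if it is adequately expressed and can reach Rev.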